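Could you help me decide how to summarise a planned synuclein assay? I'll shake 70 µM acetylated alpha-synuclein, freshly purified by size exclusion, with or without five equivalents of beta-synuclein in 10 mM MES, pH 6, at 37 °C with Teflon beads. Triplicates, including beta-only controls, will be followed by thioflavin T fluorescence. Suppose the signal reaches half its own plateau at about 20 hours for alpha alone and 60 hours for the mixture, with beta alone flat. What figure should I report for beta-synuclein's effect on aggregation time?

The important detail is that you are timing each curve to half of its own plateau. Thioflavin T brightness is only a semiquantitative guide to fibril mass, because it depends on fibril structure, dye binding and what else is in solution. With 350 µM beta-synuclein present, it is reasonable to wonder whether a dimmer signal could pass for inhibition.

That would matter if you were comparing plateau heights, but it has little bearing on your half-times. If beta-synuclein halved the fluorescence per fibril, it would halve the whole curve, and the midpoint would fall at the same time. To produce a false 40-hour delay, it would have to hide fibrils while they formed and then let them become fluorescent much later. Simple quenching or competition for dye would not do that. The flat beta-only control also shows that beta-synuclein generates no rising signal by itself, and starting from freshly size-excluded protein limits differences due to pre-existing seeds.

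So report a threefold increase in aggregation half-time, from about 20 to 60 hours. Subtract the baseline, find the half-time for each replicate separately, and give the mean and standard deviation for each condition alongside the ratio. Call it the half-time, since lag time and growth rate are different quantities.

You could write: "A fivefold molar excess of beta-synuclein increased the half-time of acetylated alpha-synuclein aggregation approximately threefold, from about 20 to 60 hours, as monitored by thioflavin T fluorescence (70 µM alpha-synuclein, 10 mM MES, pH 6, 37 °C, shaken with Teflon beads, n = 3). Beta-synuclein alone showed no increase in fluorescence."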